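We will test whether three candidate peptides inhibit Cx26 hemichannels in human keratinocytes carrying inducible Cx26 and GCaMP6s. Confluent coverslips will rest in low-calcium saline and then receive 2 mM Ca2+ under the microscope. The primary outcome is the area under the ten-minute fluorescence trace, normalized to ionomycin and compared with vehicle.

Preincubate at 60 µM Ca2+ for 15 minutes, and confirm that vehicle traces show an early spike followed by a broad wave peaking around 2–3 minutes. That wave, possibly intracellular amplification, supplies most of the area. Dropping to 20 µM to open more channels can abolish it, leaving the peptides little signal to inhibit. Because evidence for this threshold is thin, pilot several starting concentrations and keep whichever best separates vehicle from blocked controls. If vehicle traces lack the wave, check starting and final Ca2+ before scoring any peptide.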